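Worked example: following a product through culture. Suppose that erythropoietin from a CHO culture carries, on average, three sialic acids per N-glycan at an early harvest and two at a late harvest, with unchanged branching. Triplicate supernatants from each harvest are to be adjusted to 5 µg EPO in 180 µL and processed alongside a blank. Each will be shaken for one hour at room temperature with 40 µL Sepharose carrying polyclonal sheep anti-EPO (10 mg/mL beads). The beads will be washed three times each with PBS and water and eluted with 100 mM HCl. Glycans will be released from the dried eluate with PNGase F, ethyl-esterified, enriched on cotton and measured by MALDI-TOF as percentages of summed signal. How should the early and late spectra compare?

First consider whether capture could favour particular glycoforms. The beads carry 400 µg of antibody, roughly 2.7 nmol, against roughly 0.2 nmol of EPO. A polyclonal antibody binds several protein epitopes, and at this excess modest affinity differences have little effect on recovery. Both harvests also enter at the same load, so purification should preserve the difference between them.

Next consider the derivatisation. CHO cells attach sialic acid in α2,3 linkage, which forms a lactone under ethyl esterification conditions. This stabilises the residue for MALDI and removes its charge, with each N-acetylneuraminic acid adding about 273 Da. Because branching is unchanged, signal moves within each antennary family, while the family totals stay about the same.

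The blank should show no EPO glycan pattern, and the triplicates should agree closely. The late spectra should show the same glycan families shifted towards peaks lighter by multiples of 273 Da, with the signal-weighted mean falling from about three sialic acids per glycan to about two.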